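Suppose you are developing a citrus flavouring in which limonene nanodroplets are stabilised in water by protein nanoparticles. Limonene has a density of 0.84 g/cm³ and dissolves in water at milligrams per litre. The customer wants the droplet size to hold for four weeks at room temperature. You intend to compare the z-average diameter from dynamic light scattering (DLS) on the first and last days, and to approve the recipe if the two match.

**1. Would matching z-averages justify approval?**

No. In copolymer-stabilised n-dodecane nanoemulsions, droplets coarsen over weeks while the z-average hardly changes, even as DLS polydispersity roughly doubles. That growth is Ostwald ripening, in which oil leaves small droplets and passes through the water to larger ones. A solubility of a few micrograms per litre is enough to warrant attention, and limonene is far above that. The z-average might overlook growth in a protein-stabilised flavouring too, so it needs an independent check.

**2. What should you measure, and how?**

Measure the whole size distribution by analytical centrifugation, alongside DLS, on replicate samples when fresh and at four weeks. As a starting point, dilute to 1.0% v/v droplets and load 2 mm cells. Run at 500, 1000, 2000 and 4000 rpm, collecting 200 profiles at each speed, 10 s apart. Enter 0.84 g/cm³ as the droplet density. This neglects the denser protein coat, so read the sizes as a comparison between ages.

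Then overlay the fresh and aged volume-weighted distributions, which is the step that matters most. Look for movement to larger sizes, a coarse tail or a second population. Report the standard deviation with each mean, and record DLS polydispersity as a rougher indication of width.

**3. How do the results decide the matter?**

Use the scatter among replicates as your yardstick. If both techniques show no change beyond it, approve the recipe for four weeks, and use the z-average together with polydispersity for later batches over that period. If the width or the coarse fraction grows by more than that scatter, report the flavouring as changing, however well the z-averages match, and withhold the claim that its droplet size holds.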